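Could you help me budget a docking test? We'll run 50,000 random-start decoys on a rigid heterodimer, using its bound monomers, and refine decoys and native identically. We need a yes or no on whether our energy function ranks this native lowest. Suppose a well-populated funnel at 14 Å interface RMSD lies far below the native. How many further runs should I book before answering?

You might fear that the native scores badly because its backbone needs to move, but bound monomers remove that explanation.

Your design does resemble a risky one, in which the known answer is handed its minimum and its rivals have to hunt for theirs. Rivals that nobody finds can't win, so random-start docking can overlook deep false funnels and flatter a bad function. That is why a pass needs competitors generated by replica exchange.

However, this bias misleads only when the native appears to win, and in your scenario it has already lost. Your search may well miss other funnels, but finding them couldn't put the native back on top. A clearly deeper non-native basin counts however it was found. Book no further runs. Plot interface energy against interface RMSD for both sets, and record that the function fails on this target.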